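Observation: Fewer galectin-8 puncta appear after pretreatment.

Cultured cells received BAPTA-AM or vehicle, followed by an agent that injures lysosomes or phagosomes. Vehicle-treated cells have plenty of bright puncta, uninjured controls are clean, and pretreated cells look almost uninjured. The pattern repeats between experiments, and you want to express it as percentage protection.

Possible cause: The marker may have stopped reporting. Galectin-8 can depend on brief, local Ca²⁺ leaks to reach damaged membranes, so chelation can remove puncta even as damage worsens. Background subtraction, volume normalisation and bright vehicle controls do not address this. The dependence is known from macrophage phagosomes, so check chemical injury or overexpressed reporters by co-staining.

Remedy: Base the comparison on galectin-3, which is still recruited under chelation.

1. Prepare injured and uninjured samples with vehicle, BAPTA-AM and equimolar EGTA-AM, a slower chelator. Aim for clear, unsaturated galectin-3 labelling with vehicle.
2. Image both galectins and an organelle marker, segmenting each independently.
3. Count all galectin-3-positive compartments per cell. Compare injured-minus-uninjured means between treatments, paired by experiment.
4. Report galectin-8 separately as a recruitment response, without pooling the markers.

Interpretation: Steady or increased galectin-3 with reduced galectin-8 points to failed recruitment. When both decrease, confirm protection by release of preloaded dextran. Use dextran for small lesions as well, since galectin-3 mainly detects extensive damage.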